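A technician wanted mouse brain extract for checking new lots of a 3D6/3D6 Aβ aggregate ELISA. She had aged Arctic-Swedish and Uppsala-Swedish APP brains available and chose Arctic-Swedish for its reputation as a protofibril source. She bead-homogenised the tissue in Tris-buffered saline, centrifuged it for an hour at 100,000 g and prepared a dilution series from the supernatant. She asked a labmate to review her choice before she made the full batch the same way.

Her choice is sound. A line with diffuse plaques and less total Aβ, such as Uppsala-Swedish, can give more signal when extracts are spun at only 16,000 g, probably because fragments of loose deposits stay suspended. She spins at 100,000 g, which should pellet those fragments, so that reservoir offers her no advantage. For aggregates that remain soluble at this force, Arctic-Swedish is a sensible source. She should set the working dilution from her series and make the batch as planned, keeping the same homogenisation and spin.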